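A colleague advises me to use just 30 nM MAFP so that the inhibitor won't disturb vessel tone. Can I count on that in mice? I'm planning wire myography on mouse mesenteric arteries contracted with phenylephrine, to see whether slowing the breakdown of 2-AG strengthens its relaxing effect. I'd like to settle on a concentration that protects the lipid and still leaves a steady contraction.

It is the right starting point, but mice need their own check. In female rat mesenteric arteries, with cyclooxygenase and nitric oxide synthase blocked, 30 nM MAFP does enhance 2-AG relaxation. Higher concentrations may relax those vessels directly, and the exact threshold is unknown.

Give a few pairs of contracted mouse segments either 30 nM MAFP alone or matched vehicle. Follow them for a 40-minute incubation plus a full curve's duration. If MAFP costs additional tone, reduce it and retest. If it doesn't, use 30 nM for 40 minutes before your 2-AG curves.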